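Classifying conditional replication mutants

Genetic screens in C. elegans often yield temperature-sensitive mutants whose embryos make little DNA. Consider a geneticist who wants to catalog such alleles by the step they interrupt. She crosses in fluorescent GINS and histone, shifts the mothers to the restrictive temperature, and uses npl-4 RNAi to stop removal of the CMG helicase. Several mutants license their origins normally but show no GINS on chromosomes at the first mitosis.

These alleles cannot yet be filed under assembly, because failed helicase activation can also leave mitotic chromosomes bare. She should omit npl-4 RNAi and film the female pronucleus from the end of meiosis II. Unwinding drives decondensation at this stage, so either defect prolongs condensation and exposes bound GINS against the nucleoplasm. Delayed chromosomes that lack GINS, despite a normal nuclear pool, indicate failed assembly. Those that retain it suggest failed activation and should also carry CDC-45. Wild-type, cdc-45 RNAi and mcm-10 deletion embryos at the same temperature provide the normal, assembly-defective and activation-delayed standards, respectively.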